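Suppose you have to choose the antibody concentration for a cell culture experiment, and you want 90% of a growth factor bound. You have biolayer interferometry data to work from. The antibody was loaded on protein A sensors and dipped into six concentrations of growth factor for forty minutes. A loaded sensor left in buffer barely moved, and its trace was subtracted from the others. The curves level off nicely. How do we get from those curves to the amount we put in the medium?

With antibody in excess and simple binding, you need free binding sites at about nine times KD. Any error in KD goes straight into your medium, so first ask whether those plateaus are equilibria.

Some antibodies leave protein A faster once they bind antigen. Your reference never meets antigen, so it can stay steady while the other sensors shed complexes. Neither subtracting it nor dividing by its remaining fraction repairs that. If the antibody signal is five times the antigen signal, losing a tenth of the load erases about half your response. Binding and loss can balance for a while, giving a low, early plateau and probably an inflated observed rate.

Here is how you find out. Load sensors equally and dip them into your highest growth factor concentration, an unrelated protein, and buffer. Also put growth factor on an unrelated antibody. Record well past the plateau, for up to two hours, and look at the raw traces. A fall faster than the reference, only with the matching pair, indicates induced release. Crossing below the reference is strong evidence, but staying above it does not clear the antibody.

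If you see release, couple the antibody covalently to amine-reactive sensors and measure KD there. Short, dilute associations reduce the artifact but may never reach equilibrium. Even if you see none, confirm that covalent coupling gives matching shapes and constants before trusting a run this long.

If you must model the old subtracted curves, use S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t). C is antigen concentration, Rm the loss-free amplitude, L the loading signal, kloss the complex's release rate, and D the reference's decline. Fix koff from covalent data. This fit depends on starting values, so keep it for comparisons.

Nobody knows how common the effect is, so check your own pair, and then multiply the verified KD by nine.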